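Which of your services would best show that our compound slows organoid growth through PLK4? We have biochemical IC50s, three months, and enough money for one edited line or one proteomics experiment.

I'd choose the edited line, with an inhibitor-resistant PLK4 mutation knocked into your organoids. If they keep growing at doses that stop the parent, you have strong evidence that the effect runs through PLK4. Proteomics can show what the compound binds or changes, but not which event slows growth.

My first candidate would be G95L, which confers resistance to centrinone but may not resist your compound. Spend the first two weeks comparing purified mutant and wild type at equal enzyme concentrations while the editing reagents are prepared. Look for at least a tenfold IC50 shift at 1 mM ATP, with similar ATP Km and phosphorylation of a separate substrate. With a weakened kinase, a failed rescue is inconclusive, since cells may grow normally by leaning on another kinase your compound hits.

Aim for two or three homozygous clones and an unedited sister clone by week nine. That is tight for organoids, so confirm the schedule before committing. Check baseline growth and centriole numbers, then run three overlapping experiments with eight to ten doses in threefold steps. Allow seven to ten days, because centriole depletion takes several divisions, and include centrinone as a positive control and an unrelated drug whose curve shouldn't move.

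Stain for centrin and CEP135 at around day three or four. Rescue of both centriole number and growth is the convincing result, whereas rescue of centrioles alone suggests another target limits growth. Aurora B is a usual suspect, especially if you see large polyploid nuclei. Partial PLK4 inhibition can increase centriole number, so score gains as well as losses.

If your organoids clone poorly, make the edit in a sensitive 2D line and confirm the centriole phenotype in organoids. I'd switch to competition chemoproteomics only if you can't find an active, resistant mutant, or if growth stops at doses that leave centrioles untouched. You can check the latter now in unedited organoids. Before paying for proteomics, make sure PLK4 is detectable in your material, as it is very scarce.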